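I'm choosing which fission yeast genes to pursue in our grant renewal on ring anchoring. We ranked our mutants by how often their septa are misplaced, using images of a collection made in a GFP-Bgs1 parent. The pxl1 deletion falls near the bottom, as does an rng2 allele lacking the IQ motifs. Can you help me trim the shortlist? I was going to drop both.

Keep both for now. GFP-Bgs1 masks part of the ring sliding and abnormal septation caused by losing Pxl1, so your ranking probably undervalues that gene. It reportedly eases that rng2 defect too, though the evidence is thinner. A common parent cannot make the ranking fair when its tag helps some mutants more than others. Remake the candidates and control with untagged Bgs1, score them beside the originals using Calcofluor White, and rank by the untagged differences. If the deadline comes first, name the background and describe Pxl1's contribution as probably underestimated.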